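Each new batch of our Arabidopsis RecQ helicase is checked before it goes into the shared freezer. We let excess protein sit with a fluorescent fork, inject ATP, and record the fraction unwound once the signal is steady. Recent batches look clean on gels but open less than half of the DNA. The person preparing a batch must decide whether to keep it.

Reject nothing until you have tried both mixing orders, because sound protein may underperform when it meets DNA first.

1. Preincubate one aliquot with fork and another with ATP and magnesium, then start each with the missing reagent. Match time, temperature and final concentrations so that only order differs. Try five minutes, 100 nM enzyme, 2 nM fork, 2 mM ATP and 10 mM magnesium.
2. Multiply basal kcat by preincubation enzyme concentration and time, because ATP is consumed while you wait.
3. Fit one or two exponentials and compare summed amplitudes and rates. ATP pretreatment can roughly double the yield of yeast Hrq1, but the evidence covers only that enzyme, so ours needs its own test.
4. Confirm that ATPase-dead protein shows no gain, to exclude signal changes unrelated to the motor.
5. If the orders match, examine inactivation, reannealing and ATP depletion, which are now likelier causes.
6. Log order, substrate and turnover regime beside each yield, so that batches are compared fairly.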